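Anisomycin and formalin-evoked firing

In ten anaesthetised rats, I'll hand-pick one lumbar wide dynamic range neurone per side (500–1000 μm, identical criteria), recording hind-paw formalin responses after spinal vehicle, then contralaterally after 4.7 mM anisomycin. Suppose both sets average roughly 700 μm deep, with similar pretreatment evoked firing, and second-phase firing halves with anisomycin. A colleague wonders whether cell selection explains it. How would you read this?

My electrode counts spikes from one neurone, reflecting its afferent drive, intrinsic excitability and descending control. If anisomycin did nothing, could my choice of cells halve that count? I would need to have picked consistently less responsive neurones on the drug side, which should show up as weaker pretreatment firing or perhaps different depths. Both match, so a hidden twofold bias specific to formalin seems unlikely.

I also wonder about order, since anisomycin always follows an earlier formalin injection and longer anaesthesia. Noxious input from the opposite paw can inhibit these neurones, but that inhibition largely fades with the input, and any contralateral sensitisation would tend to hide a reduction. Inhibition or rundown large enough to halve firing should also have depressed the second neurone's pretreatment responses. Provided I measured those just before dosing, order is an unlikely explanation, although only rats given vehicle twice would test it directly.

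I would read this as anisomycin reducing second-phase firing, and show my colleague the matched depths and baselines as good evidence against selection. The result fits a requirement for spinal protein synthesis, although spike counts alone do not establish that mechanism.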